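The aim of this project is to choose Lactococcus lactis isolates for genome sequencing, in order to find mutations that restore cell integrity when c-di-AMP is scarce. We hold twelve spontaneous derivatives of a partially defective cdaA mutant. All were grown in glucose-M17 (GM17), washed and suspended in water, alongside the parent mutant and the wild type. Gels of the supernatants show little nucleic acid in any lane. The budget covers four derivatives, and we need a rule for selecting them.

Regrow every strain in unsalted glucose-yeast extract broth (GY) and repeat the shock before selecting anything. Growth in GM17 can keep even the fragile parent intact in water, so the existing faint lanes cannot distinguish genetic suppression from protection by the medium.

Starters will remain in GM17. We will dilute them 1:100 into GY (13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter) and grow them at 30°C to an OD600 near 0.5. One extra parent culture will receive 0.2 M NaCl, solely as a rescue control.

Pellets from 1.5 mL will be washed in 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4, then in tenfold-diluted buffer. Each will be resuspended in 100 µL of water and spun within a minute, and 20 µL of supernatant will be run on agarose.

A derivative qualifies only if it repeatedly releases less than the parent, on gels where the parent clearly exceeds the wild type. Scoring will be qualitative. Evidence for the medium effect is narrow, so if those controls do not separate, we will check the washes for early lysis and pilot other media before ordering sequencing.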